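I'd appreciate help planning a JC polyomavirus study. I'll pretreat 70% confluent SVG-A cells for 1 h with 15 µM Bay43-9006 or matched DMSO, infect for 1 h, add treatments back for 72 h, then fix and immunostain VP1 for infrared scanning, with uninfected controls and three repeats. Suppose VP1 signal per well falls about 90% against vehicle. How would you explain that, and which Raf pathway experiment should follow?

The tempting explanation is that JC virus needs Raf–MEK–ERK signalling, which is biologically reasonable. But I notice that the readout is total VP1 per well, with nothing measuring how many healthy cells remain. Uninfected wells stained for VP1 only give me the background.

Bay43-9006 is sorafenib, and 15 µM for 72 hours is at or above the range where it commonly arrests or kills cultured cells, roughly 5 to 10 µM, with greater potency in low serum. It impairs mitochondria, suppresses translation and can trigger apoptosis independently of Raf. Could that account for a tenfold drop? Starting at 70% confluence, the vehicle wells can only expand perhaps 1.5- to 2-fold, so arrest alone would cost roughly 30 to 50% of the signal. However, dying cells wash away during staining, and stressed survivors are poor hosts for a virus that needs cellular DNA replication before making VP1. A third as many cells, each making a third as much VP1, would give almost the whole result. That is quite plausible at this exposure.

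I also have to consider that sorafenib inhibits other kinases, including PDGF receptors and p38, and that Raf inhibitors can paradoxically activate ERK in cells with wild-type Raf. Even healthy monolayers would therefore leave the target uncertain.

I would expect cell loss and stress to contribute substantially to the 90% fall, so I would not yet attribute it to Raf. Any specific share needs measuring. First I would titrate roughly 0.5 to 15 µM under the same serum conditions and timing, measuring nuclei counts, viability, phospho-ERK and the percentage of VP1-positive cells. The pathway experiment should then be B-Raf and C-Raf knockdown, singly and together, with rescue by constitutively active MEK1. If infection per surviving cell falls along with phospho-ERK in healthy cultures, and active MEK1 restores it, I would accept a Raf requirement.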